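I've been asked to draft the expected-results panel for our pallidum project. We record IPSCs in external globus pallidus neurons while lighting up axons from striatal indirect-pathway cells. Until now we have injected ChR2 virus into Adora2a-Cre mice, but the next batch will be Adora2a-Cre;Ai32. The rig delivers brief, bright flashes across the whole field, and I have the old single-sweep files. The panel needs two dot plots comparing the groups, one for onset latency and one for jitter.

I need a separate prediction for each plot. The allele probably gives less ChR2 than the virus, so the axons should take longer to reach threshold. I'll draw the Ai32 latencies higher.

It would be easy to raise the jitter dots as well, but arriving late doesn't require arriving irregularly. If every sweep gains the same delay c, then SD(L + c) = SD(L). A bright flash should still fire the axons reliably, and summing many inputs plausibly smooths what variation remains. So I'll draw both jitter clouds low, overlapping and at the same height. That is the main decision in this figure.

To fill in the real panel, I'll work through these steps.

1. I'll match stimulation to the viral recordings. My reference conditions are 1 ms wide-field blue flashes at about 5 mW/mm², every 30 seconds, at 32–34°C, with ionotropic glutamate and GABA-B receptors blocked.
2. I'll measure L from flash onset to current onset on every sweep. Each cell's jitter is the standard deviation of those values, which an averaged trace would conceal.
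3. I'll plot L against sweep number, because drift would inflate jitter. Shrinking amplitude alone needn't disturb timing.
4. I'll estimate the latency offset from pilot Ai32 cells.
5. I'll compare per-cell means and per-cell standard deviations in separate Mann–Whitney tests, with confidence intervals. Latencies stay separated by route even if other properties can be pooled.

A later onset won't by itself mean an extra synapse. The fair benchmark is a known monosynaptic connection also driven through Ai32. If failures or higher jitter appear, I'll vary the light power and consider polysynaptic recruitment.

The caption should call this a prediction. The evidence comes from dopamine inputs to striatum, and lower expression is an inference, so my pilots must check that it carries over.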